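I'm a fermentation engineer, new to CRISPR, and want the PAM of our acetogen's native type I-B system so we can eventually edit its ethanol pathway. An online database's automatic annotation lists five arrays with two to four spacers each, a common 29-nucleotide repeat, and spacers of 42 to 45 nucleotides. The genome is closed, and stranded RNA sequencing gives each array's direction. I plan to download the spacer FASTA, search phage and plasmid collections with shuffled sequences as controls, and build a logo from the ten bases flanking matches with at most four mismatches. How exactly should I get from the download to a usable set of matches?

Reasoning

Ordinarily I would orient the downloaded spacers, search them and read the PAM from the flanks. The closed genome and stranded RNA data make assembly and direction errors unlikely. Having only ten to twenty spacers may limit the hits, but would not systematically mislead me.

What could make real targets disappear? The lengths bother me. A 29 nucleotide repeat is plausible for type I-B, but its spacers are usually in the middle to upper thirties. Repeat plus spacer here totals 71 to 74, which also fits a 37 nucleotide repeat with ordinary spacers of 34 to 37. In such short arrays, one degenerate terminal repeat can make software truncate the consensus and assign the remaining repeat bases to the spacers.

Each downloaded sequence would then carry about eight bases that never came from a phage. Those would contribute about six mismatches, so even perfect targets would usually fail your cutoff. Surviving matches would have one flank displaced, potentially skipping the PAM, and shuffled controls would not reveal the problem. Unusually long spacers are possible, but I think misplaced boundaries are more likely.

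I would therefore start by extracting the full arrays from the genome, orienting them by the RNA data and stacking all the repeat and spacer units. Look for nearly invariant columns at either end of the supposed spacers, allowing terminal repeats to diverge. Reassign those bases to the repeat and trim only what the alignment supports, keeping the original spacers if nothing is shared.

Then search the verified spacers and their shuffles with BLASTN settings for short queries, extend hits across the whole spacer and apply the four mismatch limit. Keep distinct targets outside CRISPR arrays, and extract ten bases on each side from the strand that reads like the spacer. I expect the PAM immediately on the 5′ side.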